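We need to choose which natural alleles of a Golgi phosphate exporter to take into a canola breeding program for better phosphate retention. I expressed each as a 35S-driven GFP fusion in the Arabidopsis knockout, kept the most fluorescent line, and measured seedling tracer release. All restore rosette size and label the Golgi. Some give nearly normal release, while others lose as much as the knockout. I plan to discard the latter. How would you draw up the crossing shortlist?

Retest the alleles at native expression before discarding any. Your ranking could be penalizing fully active alleles that happen to be expressed most strongly. A large excess of Golgi exporter can push efflux to knockout levels, probably through a barely visible pool in the plasma membrane. Healthy rosettes and mostly Golgi fluorescence do not rule this out.

Drive every allele from the Arabidopsis gene's own promoter in the knockout, and keep at least two independent lines per allele with expression near wild type. Simply choosing weaker 35S lines is unreliable, because the threshold for the effect is unknown.

Assay the new lines together with wild type, the knockout and your current lines. Give about two hours of tracer, wash cold, chase with unlabeled phosphate, and calculate medium counts over total counts in medium and tissue. Shortlist alleles that consistently restore normal efflux, then confirm their value in canola.

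To understand the original high values, separately overexpress those alleles in wild-type leaves against empty vector, checking nitrate release and surface fluorescence. A phosphate-specific rise points to an active protein, but keep those values out of the breeding ranking.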